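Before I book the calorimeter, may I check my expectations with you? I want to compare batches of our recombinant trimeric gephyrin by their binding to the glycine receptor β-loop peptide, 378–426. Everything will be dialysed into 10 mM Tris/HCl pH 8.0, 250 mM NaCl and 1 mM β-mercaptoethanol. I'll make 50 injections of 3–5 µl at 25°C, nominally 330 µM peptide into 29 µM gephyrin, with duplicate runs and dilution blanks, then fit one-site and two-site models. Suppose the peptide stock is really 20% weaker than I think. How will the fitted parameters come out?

Let's start with what the calorimeter senses, which is heat per injection. The software divides that heat by the moles we claim to have injected. If our 330 µM stock is really 264 µM, each shot delivers 0.8 of the assumed peptide, so the heat per nominal mole falls to 0.8 of its true value and we need 1.25 times as much nominal peptide to fill the sites. The curve is rescaled without being distorted.

What else could give or hide heat? Dialysis and blanks cover buffer mismatch and peptide dilution, so without binding we would see small, nearly constant peaks that subtract away. Tris will contribute ionisation heat if binding moves protons, but that scales along with the binding heat. We might also wonder whether pH 8.0 gives a different oligomeric state or affinity from physiological pH. To upset our calculation, that state would have to shift between runs or during titration, which is unlikely to result from pH when everything shares one dialysis buffer.

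Could we run short of peptide? Assuming a cell of roughly 1.4 ml and 29 µM subunits, we reach a true molar ratio of roughly 1.0 with 3 µl shots and 1.7 with 5 µl shots. The larger shots will better define the tail, especially for a weaker second site.

We should therefore get an equally good-looking fit, with N 25% too high, Kd 25% too high (Ka 20% too low) and ΔH 20% too small in magnitude. ΔG becomes less negative by only about 0.13 kcal/mol, so the entropy term absorbs most of the enthalpy error. The same factors apply to both sites in a well-constrained two-site fit. If we use one peptide stock throughout, every batch carries the same bias and their relative N, Kd and ΔH values remain valid.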